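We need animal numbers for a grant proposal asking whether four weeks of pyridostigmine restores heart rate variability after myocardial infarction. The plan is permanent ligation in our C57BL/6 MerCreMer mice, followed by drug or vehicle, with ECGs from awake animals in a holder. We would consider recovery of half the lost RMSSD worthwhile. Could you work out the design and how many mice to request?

Your calculation depends on how much RMSSD is lost, and in these mice that may be almost nothing. In restrained MerCreMer animals, infarction barely alters variability on C57BL/6, while C57BL/6 × 129/Sv hybrids drop some 60–80% below unoperated controls. Without a deficit, even an effective drug has nothing to restore. Not every lab gets the same result, so write the proposal in stages.

1. Measure your own deficit. Use archived ECGs from infarcted and sham C57BL/6 mice, or record for ten minutes on day 7. Remove artifacts and ectopic beats. Calculate SDRR as the standard deviation of RR intervals, and RMSSD as the square root of the mean squared difference between successive intervals.

2. Keep C57BL/6 if variability clearly falls. If it stays level despite confirmed infarcts and adequate numbers, the first thing to try is a pilot of infarcted and sham C57BL/6 × 129 F1 hybrids. Judge them on their fall and their survival, since a high baseline alone is not enough.

3. Set the target effect in the responsive strain as Δ = 0.5 × (sham mean RMSSD − infarcted mean RMSSD). Don't substitute the 60–80% figure, which includes any effect of surgery.

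4. Calculate survivors per group as n ≈ 16σ²/Δ², where σ is the standard deviation of RMSSD among infarcted mice. This gives about 80% power at a two-sided 5% significance level.

5. Allow for deaths. Use your own survival records for C57BL/6. For hybrids, expect to lose about half, and request 2n to 2.5n per infarcted group.

6. Randomize both infarcted and sham mice to drug or vehicle. Record ten-minute ECGs on days 3, 7, 14 and 28, naming the primary day in advance. Omit day 1, when surgery and buprenorphine cloud the effect of infarction.

7. Request the pilot animals first, and commit the treatment cohort to the strain that shows a clear deficit with acceptable survival.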